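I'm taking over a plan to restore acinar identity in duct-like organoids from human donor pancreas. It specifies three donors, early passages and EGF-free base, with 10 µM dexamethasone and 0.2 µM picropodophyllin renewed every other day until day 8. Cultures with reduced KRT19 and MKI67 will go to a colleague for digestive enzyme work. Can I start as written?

What bothers me is that we certify the cells on one property and use them for another. Preliminary checks can all be passed while the final job goes undone. I remember that a protein altered at two residues to resist cutting can show normal amounts, position and pairing, yet leave mice resembling knockouts, possibly through structural damage or the loss of necessary cleavage.

Our reassuring checks would be less ductal character and less division, and I might hand over immature cells labelled as acinar.

In mouse organoids, these two drugs get redifferentiation going but impede it after day 4, and nobody knows why. Leaving them in still lowers both markers while weakening the late Amylase and Cpa1 rise. Human cells are untested, so I need a pilot first.

For each donor I'll compare base alone, continuous dosing, and both drugs on days 0 and 2 only, with full changes to base on days 4 and 6. I'll measure amylase and CPA1 transcripts on days 0, 4 and 8. If the mouse pattern holds, withdrawal should win on day 8.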